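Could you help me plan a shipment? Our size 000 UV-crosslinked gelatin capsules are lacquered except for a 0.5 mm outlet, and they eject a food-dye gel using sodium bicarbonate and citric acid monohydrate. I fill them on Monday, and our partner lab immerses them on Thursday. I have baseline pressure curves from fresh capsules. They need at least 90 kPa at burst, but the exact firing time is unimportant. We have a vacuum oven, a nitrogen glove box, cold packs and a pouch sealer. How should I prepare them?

Use the glove box and leave the oven off. Oven-drying would remove water that the reaction relies on inside a nearly watertight shell. Gas would accumulate more slowly, and because immersed gelatin seems to lose strength as it waits, the outlet would give way at a much lower pressure. A loss of around 60% could easily put you below your target.

1. Purge the box to 15–19% relative humidity.
2. Inside it, mix 1.2 parts bicarbonate with one part monohydrate by mass, using the acid as supplied. Load about 420 mg per capsule.
3. Secure each seam with UV-curing glue.
4. Close the foil pouches before they leave the box, and heat-seal them.
5. Ship at room temperature. Cold packs and desiccant sachets can embrittle the shells.

Warn your partners that the capsules will probably fire later than your baseline, at about the same pressure. Three days is as far as the modest evidence for this recipe goes, so rehearse the wait with at least five capsules, alongside five fresh ones, and confirm that each clears 90 kPa.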